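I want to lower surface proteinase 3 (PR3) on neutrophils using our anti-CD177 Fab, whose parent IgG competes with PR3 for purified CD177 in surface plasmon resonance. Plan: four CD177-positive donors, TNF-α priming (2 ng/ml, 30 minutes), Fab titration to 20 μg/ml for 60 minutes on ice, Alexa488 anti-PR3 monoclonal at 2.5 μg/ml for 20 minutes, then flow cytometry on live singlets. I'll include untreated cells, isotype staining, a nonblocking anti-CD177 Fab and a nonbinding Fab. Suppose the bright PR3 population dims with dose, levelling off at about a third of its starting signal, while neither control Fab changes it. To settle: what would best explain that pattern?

Competition by surface plasmon resonance is established on purified proteins, with an accessible binding site and no membrane. Primed neutrophils instead carry preformed CD177–PR3 complexes, so a competitor generally has to wait for PR3 to dissociate, which is slower on ice. Very slow exchange would prevent an effect, but the supposed dimming indicates that enough occurs. At roughly 400 nM, the top Fab dose could plausibly capture vacated sites.

Flow cytometry also assumes that the PR3 epitope stays accessible. Masking would require the Fab to sit beside retained PR3 and obstruct most detection antibody binding. That is unlikely for a Fab whose parent competes with PR3 for CD177, and the nonblocking Fab argues against a general effect of CD177 engagement. Cold incubation and monovalent binding also make internalisation improbable.

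The best explanation is therefore that the Fab competitively removes PR3 from CD177 and prevents rebinding, truly lowering surface PR3. The remaining third probably includes PR3 held independently of CD177, for example through its hydrophobic membrane-binding patch, along with background and any complexes that have not yet exchanged. Comparing that plateau with the same donors' CD177-negative neutrophils, where present, would indicate how completely the CD177-bound pool was removed.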